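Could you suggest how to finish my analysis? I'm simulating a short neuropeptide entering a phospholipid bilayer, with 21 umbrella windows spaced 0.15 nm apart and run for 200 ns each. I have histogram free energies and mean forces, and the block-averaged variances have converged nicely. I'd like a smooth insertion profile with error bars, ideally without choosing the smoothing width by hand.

Fit both data types with one Gaussian process, marginalizing the window offsets, and learn four parameters together: length scale, amplitude, one histogram noise variance and one force noise variance. Give their logarithms broad priors, sample them, and average the resulting profiles. For error bars, add the variance between those profiles to their average conditional variance and take the square root.

Keep your block variances for comparison only. However well converged, they miss kernel mismatch, and using them as the noise can push the length scale well below your 0.15 nm spacing, leaving a jagged, inaccurate curve.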